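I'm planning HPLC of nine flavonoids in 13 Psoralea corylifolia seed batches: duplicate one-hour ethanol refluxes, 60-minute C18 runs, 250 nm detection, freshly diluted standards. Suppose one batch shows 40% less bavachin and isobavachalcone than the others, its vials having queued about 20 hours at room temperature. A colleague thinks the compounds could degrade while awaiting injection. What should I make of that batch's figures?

Let's put a number on the colleague's idea. To lose 40% in 20 hours, we would need a half-life of about 27 hours for both compounds at room temperature. Yet they have just been through an hour in boiling ethanol, about 55 degrees hotter. If we roughly double the rate for every ten degrees, that hour equals about two days on the bench. Compounds that fragile would hardly suit this extraction, and these prenylated flavonoids are normally reasonably stable in near-neutral alcohol.

Could light or isomerisation do it? Isobavachalcone is a chalcone, so it can photoisomerise or close to a flavanone. But ring closure is slow without a catalyst, and light inside an autosampler is limited. Bavachin is already a flavanone and lacks that photoreactive double bond, so we would need two different reactions to give matching losses. We might roughly expect a few percent overnight, far short of 40%. Solvent evaporation would raise the concentrations.

We also have a check built into the sequence. Thirteen batches in duplicate at an hour each take at least 26 hours, so if they are loaded together, other vials will have waited nearly as long. Degradation should produce a decline with injection order across those batches. One isolated low batch doesn't fit that pattern. Meanwhile, differences of 40% are quite believable for seeds of differing origin, maturity or storage, and two biosynthetically related compounds can easily fall together.

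So, provided the duplicate extracts agree, we should take the figures as a real batch difference and report that these seeds contain about 40% less bavachin and isobavachalcone. The queue is a very unlikely explanation and warrants no correction or exclusion. Injecting a fresh extract immediately and again after 20 hours would document stability if the colleague wants it on record.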